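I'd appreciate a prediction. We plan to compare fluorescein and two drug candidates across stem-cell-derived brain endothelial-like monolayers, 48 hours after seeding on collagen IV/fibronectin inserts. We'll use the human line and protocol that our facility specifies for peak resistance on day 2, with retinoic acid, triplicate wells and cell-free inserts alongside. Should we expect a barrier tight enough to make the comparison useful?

Most people would worry that the filter itself slows the compounds, but your cell-free inserts let you correct for that.

The early readout does resemble a known trap, in which a gradual change is scored before it has developed. Reactive bone scaffolds can pass a one-hour blood test and still destroy red cells by the next day, possibly through the ions they release. Among barrier models, cells derived from mouse embryonic stem cells are the slow ones. They need about a week of daily feeding on your coating, and leak if tested at 48 hours.

That trap requires a timetable taken from something faster. Yours was set for the very human line you are using, and many human models do peak then. Expect the barrier at its tightest, with little fluorescein passage. Assay at 48 hours, and correct for the filter as usual with 1/Pe = 1/Papp − 1/Pblank.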